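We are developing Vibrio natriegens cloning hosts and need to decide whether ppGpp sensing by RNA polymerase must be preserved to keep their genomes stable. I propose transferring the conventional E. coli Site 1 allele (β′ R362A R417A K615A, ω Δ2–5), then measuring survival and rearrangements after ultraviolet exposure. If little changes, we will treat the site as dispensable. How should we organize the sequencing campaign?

Your sequencing will answer this only if the mutant has stopped sensing ppGpp. In E. coli, the conventional allele understates the site's role in damage survival, while β′ K615A I619A D622A Q623A with intact ω nearly reproduces ppGpp loss. Whatever keeps the conventional allele mild, the four-residue design is the better starting point.

Map those positions onto your β′, make the corresponding substitutions and keep ω. The design may not transfer, so first compare mutant and wild-type elongation complexes, at 0.1–12.5 µM with 0.1 µM radiolabeled ppGpp, by nitrocellulose spotting. This can miss weak binding, so check ppGpp-induced pausing too. If binding remains, try removing other contacts that recognize guanine.

Next, measure ultraviolet survival at doses giving countable colonies for the parent, the mutant, a strain lacking all ppGpp synthesis and the combination. A mutant that nears the null without worsening it points to protection through Site 1.

Sequence independent lineages of those four strains once the mutant is validated, and keep the native site in your cloning hosts meanwhile.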